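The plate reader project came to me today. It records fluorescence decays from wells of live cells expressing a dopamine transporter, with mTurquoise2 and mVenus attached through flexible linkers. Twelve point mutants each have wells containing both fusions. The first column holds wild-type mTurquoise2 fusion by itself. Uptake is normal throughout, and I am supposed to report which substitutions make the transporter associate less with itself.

Before dividing everything by that first column, I should ask what it represents. It gives the unquenched lifetime of one construct, and I have thirteen. A substitution far from the tag can come with a baseline change comparable to the quenching I am after. Normal uptake does not exclude that, and averaging a whole well cannot remove it. The cause and prevalence of these changes are unknown, so I have to check our constructs directly.

I will redraw the plate so that each variant has replicate donor-only wells beside its donor-plus-acceptor wells, read together with identical settings. First I will compare the donor-only values. Any that falls outside replicate scatter gets its plasmid verified and its emission scanned, since a moved spectrum would mean revisiting crosstalk, detection corrections and the Förster radius.

Then I will compute E = 1 − τ(with acceptor)/τ(donor alone) within each variant, using amplitude-weighted lifetimes. I will compare efficiencies at similar measured expression, against a non-interacting membrane pair. Until then, a long lifetime cannot tell me that a transporter has come apart.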